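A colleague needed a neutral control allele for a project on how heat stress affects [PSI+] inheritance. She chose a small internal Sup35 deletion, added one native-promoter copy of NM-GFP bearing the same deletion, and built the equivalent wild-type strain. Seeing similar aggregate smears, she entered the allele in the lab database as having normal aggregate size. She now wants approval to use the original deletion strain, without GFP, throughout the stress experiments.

Approval should wait for one more gel, because the strain she tested differs from the one she will use. Tagged NM can hide a mutation's effect on aggregate size, and matching the deletion, promoter and copy number does not prevent this. Her supposedly neutral control could have enlarged aggregates when the fragment is absent.

She should compare the original deletion and wild-type strains by SDD-AGE with a Sup35 antibody, after confirming similar protein levels. If the shift is slight or absent, she should deplete seeds in those strains with 3 mM guanidine hydrochloride for about 12 hours, wash before curing occurs, and compare seed counts during recovery. Any tag needed later should go on full-length protein, for example as a small epitope between M and C, and must reproduce the untagged result on a shared gel.

Meanwhile, the database should read "no size difference detected with NM-GFP present." The allele may well be suitable, since masking is documented for only one deletion in one strong [PSI+] background. The fragment-free pair will decide.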